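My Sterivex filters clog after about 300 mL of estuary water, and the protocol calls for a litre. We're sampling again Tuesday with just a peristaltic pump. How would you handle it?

I'd split the litre across three or four Sterivex units and pool the extracts. This needs no new equipment and keeps the same size fraction, so your results remain comparable. Fine silt and organic colloids are the likely cause, and pumping harder mostly pops the tubing off.

For Tuesday:

- Pack four filters per sample, plus spares, caps and enough preservative.
- Collect one well-mixed bottle per sample, away from stirred-up sediment, and keep it cool and dark.
- Pump at about 50 mL per minute, changing filters when the flow slows to a drip.
- Measure the filtrate from each, push out the remaining water with an air-filled syringe, and preserve or freeze promptly.
- Run a clean-water field blank through the same setup.

If filters are scarce, one or two per sample will usually do for microbial community profiling, because 300 mL of turbid water generally holds plenty of DNA. For rare targets such as fish eDNA, aim for the full litre.

An inline 3 to 5 µm prefilter is the alternative if you mainly want free-living bacteria. It catches particle-attached cells and much of the eDNA, so keep and extract it if those matter.

Use an extraction with inhibitor removal, since pooling also combines the humics, and check a tenfold dilution if PCR is weak.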